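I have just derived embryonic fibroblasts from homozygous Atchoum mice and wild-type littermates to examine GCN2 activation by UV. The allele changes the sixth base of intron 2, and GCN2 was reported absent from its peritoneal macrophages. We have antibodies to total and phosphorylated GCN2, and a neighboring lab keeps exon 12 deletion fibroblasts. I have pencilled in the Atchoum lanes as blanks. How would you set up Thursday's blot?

Expect total GCN2 in both Atchoum lanes. Despite the macrophage report, Atchoum fibroblasts make the protein with or without UV. A change at the sixth intronic base leaves the coding exons intact and can permit some productive splicing.

1. Borrow the exon 12 deletion fibroblasts to supply your blank lanes.
2. Prepare untreated and irradiated dishes of all three genotypes. Give 50 mJ/cm² of UV, allow 30 minutes of recovery, and lyse directly in denaturing buffer.
3. Run all six samples on each of two membranes, one for total and one for phosphorylated GCN2. Peroxide quenching between probes leaves the first antibody bound, where it may obstruct the second.
4. Count a total band as residual GCN2 if wild type shares it and the deletion lacks it. Divide its loading-normalized signal by the wild type's to estimate the fraction remaining.
5. Use the deletion wherever you need complete absence.

The evidence for persistence is unquantified and does not establish that the protein is full-length or functional. Assay sensitivity could also explain the conflicting reports, so let your own blot decide.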